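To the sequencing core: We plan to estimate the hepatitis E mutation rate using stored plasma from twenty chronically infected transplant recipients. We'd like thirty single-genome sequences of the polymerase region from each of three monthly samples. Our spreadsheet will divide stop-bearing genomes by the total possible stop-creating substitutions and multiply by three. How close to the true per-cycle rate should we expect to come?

Reply: Your formula treats individuals from one breeding population as separate occurrences. Wherever they can inherit the feature being scored, a single occurrence may enter the total several times.

You are relying on stops being too damaging to inherit. In hepatitis C some are passed on regardless, probably because working genomes in the same cell lend their proteins. We suspect that hepatitis E could behave similarly, in which case your figure will be high, by an amount we can't predict. The signs to look for are one stop appearing in successive months and its carriers sharing other mutations.

We suggest changing the numerator. Check first for host editing, since hotspots can acquire the same stop independently even in small samples. Treat any such sites separately, combining their repeats only when ancestry supports it. Everywhere else, ordinary polymerase errors should almost never coincide among ninety genomes. Merge each patient's three samples, enter each combination of position and substitution once, and leave all genomes in the denominator. Report that estimate, with the repeated stops listed and your original calculation as a sensitivity analysis.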